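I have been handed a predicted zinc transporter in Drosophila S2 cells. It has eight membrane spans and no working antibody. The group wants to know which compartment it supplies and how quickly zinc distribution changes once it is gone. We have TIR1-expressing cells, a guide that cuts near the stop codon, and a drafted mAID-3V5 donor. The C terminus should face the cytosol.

Most people would make that one line, stain for V5 and add auxin. But even a mini degron might hold a multipass protein early in the secretory pathway. A little correctly delivered transporter could support growth, and the stranded remainder could still dissolve in detergent and degrade normally. More clones, or fractionating that fusion, would repeat the wrong answer.

What I need above all is a separate line for location. I will build it in parallel with only the epitope, staying around 1–4 kDa. Both lines will share the epitope, parents, guide, homology arms, linker and untranslated region. I will assign the compartment by co-staining the epitope-only cells at several cell-cycle stages, in case residence is brief.

Beside them I will image untreated degron cells, including endoplasmic reticulum and Golgi markers. For each cell, I will subtract background and divide the signal inside each marker mask by the total. A difference between lines counts if it exceeds the spread among clones. Longer exposures may reveal a faint delivered pool. I will also run both on one blot, where changed proportions of full-length and shorter forms, allowing for tag mass, would suggest altered processing.

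If they conflict, I will provisionally believe the smaller tag. I will test it with another tag position or mass spectrometry of fractionated untagged cells, particularly if it too marks the reticulum or Golgi.

A misplaced degron fusion remains usable for depletion if the cells behave normally untreated, it degrades efficiently and a degron-free copy rescues. I will confirm the phenotype by RNAi. Failing those checks, I will move the degron or switch systems. The zinc measurements need untreated degron cells and auxin-treated parents, because healthy-looking cells can already be chemically altered.

The evidence behind this worry is narrow, and tag size is not a proven cause. My own comparison will show whether it applies here.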